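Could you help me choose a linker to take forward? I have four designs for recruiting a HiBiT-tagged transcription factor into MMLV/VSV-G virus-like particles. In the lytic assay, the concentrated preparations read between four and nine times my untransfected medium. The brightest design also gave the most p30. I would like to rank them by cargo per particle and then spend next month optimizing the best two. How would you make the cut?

Hold off on ranking until you have compared every design with particles carrying the same factor without HiBiT. Such particles can produce lytic signal that untransfected medium never shows, so your brightest design may simply have yielded the most particles. Dividing by p30 alone would still assign cargo to a design that carries none.

1. Prepare about three independent untagged batches in parallel with the four designs, using identical concentration steps, and measure p30 throughout.
2. Assay everything together at full, one-tenth and one-hundredth strength, including buffer and standards.
3. Using buffer-subtracted values in the linear range, compute S = T − U × (Pt/Pu). T is the design's reading, U is the untagged reading, and Pt/Pu is the ratio of their particle inputs.
4. Keep designs whose S exceeds three standard deviations among untagged batches at the matching input. The rest are undetected above particle background and cannot be ranked.
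5. Convert the surviving values with your standards, divide by p30 and rank them.

Before committing the month, confirm the leaders by immunoblot and protease protection, again including untagged controls.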